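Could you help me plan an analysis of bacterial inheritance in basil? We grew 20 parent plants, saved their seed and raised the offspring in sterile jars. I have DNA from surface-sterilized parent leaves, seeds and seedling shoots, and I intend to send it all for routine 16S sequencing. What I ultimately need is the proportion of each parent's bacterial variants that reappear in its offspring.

Your estimate depends on detecting variants reliably. Routine primers will mostly amplify basil chloroplast and mitochondrial genes, so inherited bacteria could go unseen and be scored as lost.

1. Begin by sequencing a pilot of each tissue. Use the chloroplast-discriminating V5–V7 pair 799F/1193R, and remove the larger mitochondrial product on a gel. This works unevenly across labs and tissues, leaving anything from negligible host to above 90%, so count the host reads yourself.

2. If they remain abundant, design a blocking oligo against each organelle responsible. It should match basil's rRNA gene exactly, mismatch bacteria, melt above the primers and end in a 3′ C3 spacer.

3. Add any blockers to the first PCR, starting at 1–2 µM with 0.2 µM of each primer. Tune their concentration together with annealing temperature, and retain size selection.

4. Sequence about three extracts blocked and unblocked, beside a blank. Check for vanished taxa, because modest bias is possible.

5. Use one protocol for both generations. Budget at least D/f filtered reads each, where D is the bacterial rarefaction plateau depth and f is your lowest bacterial fraction. Then calculate shared variants at equal bacterial depth.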